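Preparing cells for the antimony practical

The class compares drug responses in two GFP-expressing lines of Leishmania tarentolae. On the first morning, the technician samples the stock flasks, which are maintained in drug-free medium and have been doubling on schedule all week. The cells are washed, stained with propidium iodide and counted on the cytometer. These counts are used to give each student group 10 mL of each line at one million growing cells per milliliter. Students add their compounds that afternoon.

Use the viable counts directly. Dye exclusion and GFP can overstate growth potential after a drug has arrested cells, because intact membranes and fluorescent protein may persist in cells that will never divide again. These stocks have not been exposed to a drug and are actively multiplying, so the usual counting procedure applies and no regrowth pilot is needed.

1. Check the flasks under the microscope for motile cells and signs of contamination. This routine inspection catches a spoiled stock before it reaches the whole class.
2. Mix each washed suspension gently and take a sample. Cells settle and clump, so an unmixed sample can give the wrong concentration.
3. Stain the sample and include a heat-killed control. The control shows where cells with damaged membranes fall, which lets you place the gate.
4. Count GFP-positive, dye-negative cells using counting beads or a calibrated sample volume, and correct for any dilution. Seeding requires cells per milliliter, which a percentage alone does not supply.
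5. Calculate the inoculum as target density multiplied by final volume, divided by viable concentration. For a suspension of twenty million viable cells per milliliter, use 0.5 mL of cells and 9.5 mL of medium. Calculate each line separately, because their stock densities may differ.
6. Dispense into labeled flasks, remixing between transfers. This gives the first and last groups the same starting density.
7. Prepare the number of flasks the class needs, plus the usual spares for spills. Healthy, dividing cells seeded at this density can be expected to grow.
8. Record the counts and the seeding time, and move the flasks to the incubator. Students will need these starting values when they calculate growth in their untreated controls.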